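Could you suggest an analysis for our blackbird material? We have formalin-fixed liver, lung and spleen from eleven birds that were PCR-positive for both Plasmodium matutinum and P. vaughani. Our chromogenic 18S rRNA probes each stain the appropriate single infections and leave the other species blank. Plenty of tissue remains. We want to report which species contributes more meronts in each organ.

First establish how many meronts your two probes account for together. Despite your controls, either may miss some in mixed infections, and dividing by their sum would favour the more sensitive probe.

1. From every block, stain serial sections with the matutinum probe, a Plasmodium genus probe, the vaughani probe, and haematoxylin and eosin.
2. Count meronts per square millimetre in corresponding fields, ignoring blood stages, to obtain M, G and V respectively.
3. Compare M + V with G for each bird and organ, using replicate genus sections to gauge noise.
4. If they agree, use M/(M + V). If the sum is clearly greater, investigate cross-hybridization or faint genus staining.
5. If it is smaller, list 1 − (M + V)/G as unassigned and bracket the matutinum share between M/G and 1 − V/G.

Suppose G were 50, M 18 and V 6. The apparent 75% would really mean 36% to 88%. Name a predominant species only when its minimum clearly passes 50%. These limits are reasoned rather than validated, and require equal genus detection and no third species.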